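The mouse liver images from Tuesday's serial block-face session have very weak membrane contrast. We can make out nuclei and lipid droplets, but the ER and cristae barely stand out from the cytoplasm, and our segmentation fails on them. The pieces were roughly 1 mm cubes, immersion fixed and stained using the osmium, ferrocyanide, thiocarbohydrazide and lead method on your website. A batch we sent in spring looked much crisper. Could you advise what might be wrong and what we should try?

My best bet is a tired reagent, probably thiocarbohydrazide or osmium, since the method worked in spring. Poor penetration is next, as 1 mm is thick for this protocol, followed by imaging conditions.

Ask us to image the edge and centre alongside a spring block at identical settings. Uniform weakness suggests reagents, while a crisp rim suggests poor stain or fixative penetration. If the spring block also looks flat, we need to check the detector and charging.

Next time, fix immediately as slices under 0.5 mm thick. Use fresh osmium, ferrocyanide and 1% thiocarbohydrazide, dissolved at 60 °C and filtered. Include overnight 1% uranyl acetate, then fresh lead aspartate, pH 5.5, for 30 minutes at 60 °C.

For the existing blocks, try slower scans near the edge, or post-stained sections.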